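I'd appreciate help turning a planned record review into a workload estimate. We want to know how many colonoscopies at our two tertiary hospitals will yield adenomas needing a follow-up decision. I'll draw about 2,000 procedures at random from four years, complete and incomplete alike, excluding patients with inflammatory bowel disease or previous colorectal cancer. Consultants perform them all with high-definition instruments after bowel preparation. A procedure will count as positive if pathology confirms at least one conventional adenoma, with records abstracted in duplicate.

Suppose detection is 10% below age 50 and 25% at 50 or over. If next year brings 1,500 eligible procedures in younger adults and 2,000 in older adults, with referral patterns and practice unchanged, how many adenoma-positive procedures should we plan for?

Randomly sampling complete and incomplete procedures measures what your service actually finds per colonoscopy. If examinations stop short more often in one age group, some adenomas will go unseen, but unseen adenomas generate no pathology result to act on. With practice unchanged, the same shortfall will apply next year, so your rates need no correction.

The younger group should contribute 1,500 × 10% = 150 positive procedures, and the older group 2,000 × 25% = 500. Plan for about 650 adenoma-positive procedures needing a follow-up decision, allowing roughly 75 either way for sampling error and ordinary annual variation.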